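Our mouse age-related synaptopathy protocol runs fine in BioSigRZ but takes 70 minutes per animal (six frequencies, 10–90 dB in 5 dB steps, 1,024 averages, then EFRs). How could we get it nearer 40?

Drop to 512 averages and thin out the levels. You currently collect about 104,000 ABR sweeps per ear, so those two changes should get you to 40 minutes with all six frequencies intact.

1. Halve the averages first. This halves ABR time for about 40% more noise, which matters mainly near threshold and in old mice with tiny responses.
2. Use 10 dB steps from 20 to 90 dB, then add one or two levels to bracket threshold within 5 dB. That gives about ten levels instead of 17. If you thin further, keep 60 dB SPL, where wave 1 amplitude may track age-related synapse loss better than at 80. Add averages there if the peak is unclear.
3. Run from loud to quiet and skip ahead once two successive levels show nothing.
4. Check the actual acquisition rate, since frequent heartbeat rejections can stretch a run. About 30 presentations per second is reasonable, but going much faster at one frequency shrinks wave 1.
5. If EFRs still push you over, keep two carriers at one or two levels, modulated near 1 kHz.

At 30 per second, six frequencies at ten levels and 512 averages take about 17 minutes, leaving over 20 for setup and EFRs. For further savings, drop to four frequencies, or interleave frequencies, which may need custom stimuli.

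Before switching, compare thresholds and wave 1 amplitudes under both protocols in four or five mice, including your oldest. Keep the presentation rate unchanged within any ongoing cohort.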